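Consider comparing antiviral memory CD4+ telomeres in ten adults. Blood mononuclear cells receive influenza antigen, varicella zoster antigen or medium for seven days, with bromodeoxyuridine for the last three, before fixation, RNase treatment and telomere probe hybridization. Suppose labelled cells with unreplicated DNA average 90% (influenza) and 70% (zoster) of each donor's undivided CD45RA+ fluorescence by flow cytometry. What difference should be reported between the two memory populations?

The telomeres you measure have been through a week of culture, so I would first ask whether zoster responders lost more by dividing more. Taking a naive length of roughly 7 kb, your gap is about 1.4 kb. At roughly 50 to 100 bases per division, that needs 14 to 28 extra divisions, more than either culture is likely to complete in total. A difference of two or three divisions would explain only a few percentage points, and activation-induced telomerase should reduce that further.

Next comes which cells reach the gate. Bromodeoxyuridine selects cells that replicated during the last three days, leaving behind memory cells that died or never responded, and possibly admitting bystanders. The medium culture checks spontaneous labelling, and a strong recall response should outnumber cytokine-driven bystanders. This limits the claim to proliferating responders without undermining the comparison.

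Finally, probe signal could reflect something other than length. However, RNase removes telomeric RNA and cleans up the DNA stain, while gating on unreplicated DNA excludes cells carrying extra telomere copies. Blast autofluorescence and bromodeoxyuridine substitution affect both antigen cultures, so they are unlikely to create a gap this large after ordinary background subtraction.

I would report that zoster-responsive memory CD4+ cells have shorter telomeres than influenza-responsive cells, by 20 percentage points of the donor's CD45RA+ reference, or about 22% relative to influenza (70/90 = 0.78). This most likely reflects a difference already present in the donors, although it does not establish that viral reactivation caused it.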